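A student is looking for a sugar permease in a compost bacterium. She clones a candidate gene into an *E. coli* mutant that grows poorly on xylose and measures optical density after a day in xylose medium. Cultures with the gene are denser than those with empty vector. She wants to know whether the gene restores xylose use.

Final density reflects growth minus losses, so the gap combines any benefit from the gene with any vector harm that cloning removed. A vector can, for instance, promote lysis by a resident prophage until an insert disrupts the responsible region. Replication cannot separate these contributions, but plasmid-free and inactive-insert cultures can. Grow both alongside the original pair, read every six minutes, and inspect early growth on linear axes. Spot supernatants from any dip onto a phage-sensitive lawn. If only the empty-vector culture suffers, suspect an artefact. Real rescue beats healthy controls specifically on xylose.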